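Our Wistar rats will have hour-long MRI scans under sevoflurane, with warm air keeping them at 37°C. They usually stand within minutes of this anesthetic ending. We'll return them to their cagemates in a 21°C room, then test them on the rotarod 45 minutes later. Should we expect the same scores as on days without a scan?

I wouldn't assume so. You're using the return of one function to time a test that depends on others. After a general suppression, functions recover at different rates, and any that was being propped up artificially can falter when the prop goes.

Standing shows that posture is back, but the warm air was doing the thermoregulating. Cold rats could perform worse, and you might read that as a lasting motor deficit.

After isoflurane, which also clears fast, rats held at 37°C can cool to about 34.5°C at 21°C, with the low point near your testing time. Lingering impairment of heat control is probably responsible. With your agent, strain and group housing, a dip is only a suspicion. Pilot the routine with MRI-compatible temperature implants read every five minutes. If they show cooling, keep cages half over a 37°C mat for about six hours, and postpone testing until temperature holds unaided.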